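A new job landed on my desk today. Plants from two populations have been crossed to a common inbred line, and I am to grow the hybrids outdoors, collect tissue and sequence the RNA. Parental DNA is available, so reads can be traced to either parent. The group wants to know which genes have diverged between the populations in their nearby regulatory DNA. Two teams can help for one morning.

My biggest decision is who gets sampled when. I am tempted to trust the tester allele as an internal control, but it cancels only what affects both copies proportionally. Alleles can differ in their responses to light, temperature and the clock. Over an hour and a half, order can move more ratios than population does. How widely that holds is uncertain, so I will measure it here.

First, I will plant contrasting populations side by side in randomised blocks. Each team will alternate populations and log order, time and position. Hurrying, matching stages and shuffling libraries cannot substitute for this.

Second, I will call SNPs from parental DNA and phase them against the tester. I will swap alleles in the reads, remap, and drop reads that map differently. Within each sample, I will keep SNPs with both alleles, at least ten reads and an absolute log2 ratio below two, accepting the loss of extreme true imbalance. Each assignable read counts once per gene.

Third, I will plot population against order. Without overlap, adjustment is extrapolation, so I would report confounding and resample in interleaved order, even if neither group showed a trend.

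Fourth, given overlap, I will fit each gene using precision weights:

log2(non-tester/tester) = population + block + team + cubic polynomial of order within each team.

I will add design covariates such as latitude of origin, and use a simpler curve if samples are scarce.

Fifth, I will tally order genes and population genes, and compare adjusted with unadjusted effects. Under linear drift, the bias is the slope times the gap between the groups' mean collection times.

Last, I will check for log ratios roughly symmetric around zero, variation beyond counting noise, and closest sibling agreement where haplotypes are shared. That validates only my counting.

I can then argue for cis divergence in this tissue and environment. Adaptation would need more evidence.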